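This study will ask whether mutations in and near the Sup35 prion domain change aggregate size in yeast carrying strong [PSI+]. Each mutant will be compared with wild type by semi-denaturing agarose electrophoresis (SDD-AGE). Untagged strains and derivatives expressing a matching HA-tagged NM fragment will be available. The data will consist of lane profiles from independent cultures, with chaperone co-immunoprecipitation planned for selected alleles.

A hasty reading of the NM-HA lanes could classify an altered mutant as normal. Deleting residues 98–111 slightly enlarges aggregates, yet one matching copy of the fragment removes the difference. This is known for strong [PSI+] in 74-D694. It does not affect every allele, since R2E1 keeps its smaller aggregates, and its reach to other mutations or backgrounds is unsettled.

The primary outcome will therefore be the shift between mutant and wild type with no tracer present. We will match Sup35 levels, run each pair on one gel, detect with anti-Sup35, and repeat with independent cultures.

Where the shift is small, we will grow the same strains in 3 mM guanidine hydrochloride for 12 hours, wash it out, and count heritable seeds during recovery. For the 98–111 deletion, this reveals a defect that steady-state counts overlook.

Experiments requiring a tag will use integrated, allele-matched, full-length Sup35 with three HA epitopes between the M and C domains. Because this is an additional copy, each tagged pair must reproduce its tracer-free result before use.

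Bound chaperone will be normalized to aggregated Sup35, as alleles can differ in solubility. We will estimate the aggregated fraction as (S100 − S53)/S100, where each S is the Sup35 signal entering an SDS gel after heating at that temperature in degrees Celsius.

To retain a fragment, we will run wild type and mutant, each with and without it, on one anti-Sup35 gel and repeat with independent cultures. It will qualify for size comparisons only if the shift consistently keeps its direction and approximate magnitude. Without a reproducible tracer-free shift, it cannot qualify. This check will neither explain any masking nor validate binding measurements.

Fragments that do not qualify will be replaced with full-length tags, and all size classifications will follow the tracer-free comparison.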